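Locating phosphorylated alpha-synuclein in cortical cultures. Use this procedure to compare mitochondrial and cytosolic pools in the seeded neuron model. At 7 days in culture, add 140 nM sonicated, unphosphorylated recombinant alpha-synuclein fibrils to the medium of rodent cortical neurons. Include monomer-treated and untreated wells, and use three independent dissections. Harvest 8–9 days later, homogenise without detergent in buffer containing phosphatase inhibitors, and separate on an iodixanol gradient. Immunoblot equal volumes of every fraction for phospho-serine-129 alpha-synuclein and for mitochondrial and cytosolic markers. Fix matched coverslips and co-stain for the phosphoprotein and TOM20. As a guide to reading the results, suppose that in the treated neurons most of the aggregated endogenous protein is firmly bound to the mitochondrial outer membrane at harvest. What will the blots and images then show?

I first wonder whether the added fibrils could stick to mitochondria and dictate where aggregates grow. That could matter for extrapolating to disease, but it would not alter the readout of protein that really is bound there. The seeds also start unphosphorylated, so after eight or nine days I expect the phospho-signal to be mainly endogenous.

Could handling strip that signal away? The homogenisation has no detergent, the inhibitors protect the phosphate, and iodixanol is nonionic and osmotically gentle, so firm binding should survive. Coverslips are fixed before permeabilisation, which holds the aggregates in place. A heavy protein coat might make mitochondria denser, but their markers would move with it, and every fraction is blotted.

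I therefore expect the fibril-treated blots to show phospho-serine-129 synuclein peaking with the mitochondrial markers, with little in the cytosolic fractions. It should appear near 15 kDa, probably with higher bands or a smear. The images should show phospho-positive puncta and threads overlapping or directly abutting TOM20, although many mitochondria may remain undecorated. Monomer-treated and untreated cultures should show little or no signal in either assay.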